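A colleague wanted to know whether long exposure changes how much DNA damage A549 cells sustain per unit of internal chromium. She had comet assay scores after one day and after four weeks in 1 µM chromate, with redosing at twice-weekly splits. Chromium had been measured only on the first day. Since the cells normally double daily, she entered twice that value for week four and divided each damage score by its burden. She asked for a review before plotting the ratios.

The week-four denominator needs to be measured. In passaged A549 cells, chromium can settle near one third of the 24 h value, despite redosing and slower growth. Doubling that value could therefore understate chronic damage per unit chromium about sixfold, falsely suggesting tolerance. She should digest week-four sister cultures, divide chromium amount by total cell volume, subtract untreated background and recalculate. The one-third figure has too little support to serve as a correction factor. To compare damage at equal burdens, she should test one-day doses around 0.35 µM and confirm the match.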